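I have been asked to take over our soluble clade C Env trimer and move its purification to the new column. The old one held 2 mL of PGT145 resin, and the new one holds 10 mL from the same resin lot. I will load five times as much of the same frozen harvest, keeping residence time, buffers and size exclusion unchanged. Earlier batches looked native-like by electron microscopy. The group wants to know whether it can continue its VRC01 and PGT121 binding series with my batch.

Could this column give me a different population of trimers? That would be a concern with a different capture antibody, which can favor other glycoforms and shift binding well outside its own footprint. But I am using the same PGT145 resin, harvest and load per milliliter. Whatever the small column selected, the large one should select too.

I will treat this as an ordinary scale-up. I will check yield, the size-exclusion profile and routine binding against a saved aliquot. If those pass, the group can continue its series.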